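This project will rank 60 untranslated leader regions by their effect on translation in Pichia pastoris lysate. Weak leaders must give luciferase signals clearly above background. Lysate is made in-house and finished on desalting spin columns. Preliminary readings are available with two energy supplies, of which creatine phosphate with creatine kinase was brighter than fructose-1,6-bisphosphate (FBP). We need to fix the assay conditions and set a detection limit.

The detection limit will be set only after lysate processing and energy supply have been selected together. Our preliminary readings cannot exclude FBP, because the spin columns probably take away metabolites required for glycolysis, which creatine kinase does not need.

The primary analysis will use newly prepared lysate, with one aliquot desalted and another simply clarified. Each will be assayed at 35% with either supply at 20 mM, using one reference luciferase construct and matching wells without template. We will calculate the background-corrected ratio of FBP to creatine phosphate signal within each aliquot. A ratio below one after desalting may become about two without it, although that expectation rests on little evidence.

Desalted lysate supplemented with NAD and phosphate will not count as equivalent to clarified lysate, because these additions do not seem to restore FBP's lead. NAD can also reduce output from clarified lysate and will be omitted unless it demonstrably helps.

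Each supply will then be optimised separately. If clarified lysate with FBP performs at least as well across independent preparations, we will use it to establish the detection limit and rank the leaders.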